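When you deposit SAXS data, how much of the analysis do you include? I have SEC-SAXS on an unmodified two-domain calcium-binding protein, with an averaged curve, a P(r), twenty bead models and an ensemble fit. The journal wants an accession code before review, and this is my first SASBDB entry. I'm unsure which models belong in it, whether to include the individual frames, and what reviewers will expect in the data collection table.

Deposit the data plus whichever models support a claim in the paper. For yours, that means:

- The averaged, subtracted curve with errors and clear q units, plus the Guinier range.
- The P(r) output file, usually from GNOM.
- The most representative bead model with its fit. The averaged envelope can be an extra, but isn't itself a fit to the data. Report the variability across all twenty.
- The ensemble fit, representative conformers with weights, and the Rg distributions for the pool and selected ensemble.

If the protein is appreciably flexible, lead with the ensemble and treat the beads as an average shape. Individual frames are optional, but I'd include them as a zip with the buffer frames and the trace of intensity and Rg across the peak, so others can check your subtraction.

For the table, use the template in Trewhella and colleagues' 2023 update to the 2017 publication guidelines, both in Acta Crystallographica D. Reviewers will look for:

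- Sample details, including construct boundaries, sequence mass, full buffer composition, column, flow rate, temperature, and injected volume and concentration.
- Collection details, including instrument, detector, wavelength, distance, q range, exposure, frames averaged, intensity scaling and radiation damage checks.
- Rg and I(0) with errors from both Guinier and P(r), the qRg limits, Dmax, Porod volume, and experimental mass with its method.
- Software versions, modelling assumptions, chi-squared and CorMap P values, and the accession code.

State the calcium or chelator concentration explicitly, since the conformation may depend on it. A dimensionless Kratky plot and error-weighted residuals belong in the supplement, and if you claim flexibility, show how well the best single model does by comparison.

Submit now, with your UniProt ID and exact construct sequence to hand, as the curators may have queries before issuing the code. You can hold the entry until publication and give the journal a reviewer access link.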